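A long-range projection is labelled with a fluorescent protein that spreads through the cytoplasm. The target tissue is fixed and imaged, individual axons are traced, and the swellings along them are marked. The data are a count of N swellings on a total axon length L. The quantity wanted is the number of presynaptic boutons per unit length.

A fill reveals volume, so swellings, even large ones, may lack synapses, while smooth stretches may carry them. Suppose there are B presynaptic sites, of which you detect a fraction s. If a fraction p of swellings are synaptic, then sB = pN, giving B/L = pN/(sL).

Expect anywhere from roughly two-thirds to nearly all swellings to be synaptic. Evidence is mixed, and whether pathway or technique is responsible remains unknown. Therefore measure both fractions on your axons by electron microscopy, or report N/L with a sensitivity range over stated values of each.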